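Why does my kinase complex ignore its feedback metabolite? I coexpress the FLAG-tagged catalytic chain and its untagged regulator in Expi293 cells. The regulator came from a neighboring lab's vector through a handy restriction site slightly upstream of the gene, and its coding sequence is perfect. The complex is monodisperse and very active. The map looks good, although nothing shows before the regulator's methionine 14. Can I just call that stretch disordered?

Not yet, because it may be absent. Carried-over upstream bases can apparently favor a later start, and the shortened regulator still copurifies. Reclone with only a Kozak element between cloning site and gene, keeping residue two unchanged. Also make a version beginning at methionine 14, about 1.4 kDa lighter. Run both complexes beside your current preparation on a high-resolution gel, and compare their metabolite responses with kinase alone. If yours matches the deletion, suspect the construct. Evidence for this effect is limited, so confirm any doubtful band by mass spectrometry.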